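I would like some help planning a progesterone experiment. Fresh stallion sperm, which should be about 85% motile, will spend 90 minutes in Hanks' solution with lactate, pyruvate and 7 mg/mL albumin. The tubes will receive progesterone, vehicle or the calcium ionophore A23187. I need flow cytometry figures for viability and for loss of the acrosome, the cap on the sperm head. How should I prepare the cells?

Most people would add propidium iodide to the living sperm and run them straight away. With highly motile stallion sperm in your medium, that puts viability roughly 20–30 percentage points below total motility, probably because live swimmers clump and fall outside the single-cell gate. A23187, which suppresses motility, can then appear to improve survival.

Begin with a vehicle tube. Measure its motility and live-stained viability together, and inspect it for clumps. If viability is clearly lower, use this preparation, which cuts the gap to a few points or less.

1. Dissolve one vial of LIVE/DEAD fixable red dye in 50 µL of DMSO. Add 1 µL to one million sperm in 1 mL of Dulbecco's phosphate-buffered saline (DPBS) with calcium and magnesium. Leave for 30 minutes in the dark at room temperature.
2. Fix in 2% paraformaldehyde, then wash by centrifugation in calcium- and magnesium-free DPBS containing 2 mg/mL bovine serum albumin.
3. Give the pellet 10 minutes in 200 µL of 1% Triton X, and wash again.
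4. Resuspend in 133 µL of Accumax dissociation solution, and add 10 µL of the acrosome-binding lectin FITC-PSA for 10 minutes. Titrate it, because the nominal final concentration of 37.5 µg/mL is uncertain.
5. Add 200 µL more Accumax and acquire. Count cells with dim red staining as membrane-intact, and set the acrosome gates from untreated and A23187 controls.

You can pause after step 2 for 48 hours at 4 °C in darkness. Wash first, since a day in dye and fixative inflates apparent acrosome loss.

Compare viability with motility again, and review staining, cytometer settings and the motility count if a gap remains. If the original control has no deficit, keep live staining when clumps are rare, and compare both preparations when they are common. Otherwise, fix and disperse all three treatment groups.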